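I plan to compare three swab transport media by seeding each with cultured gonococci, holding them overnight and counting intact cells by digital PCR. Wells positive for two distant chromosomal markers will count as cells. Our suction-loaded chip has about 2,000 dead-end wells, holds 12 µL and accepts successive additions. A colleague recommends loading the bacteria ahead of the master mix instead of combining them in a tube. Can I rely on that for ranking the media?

A hasty ranking could blame a transport medium for damage done in the reaction tube. PCR reagents lyse gonococci, and DNA released before partitioning would be expected to scatter among wells, lowering the cell count. Working fast only shortens the contact.

Your colleague's order keeps cells and reagents apart until they reach the wells, and with cultured gonococci it gives counts that agree with the input. I wouldn't promise that it beats a quick premix, which might do negligible harm, and your media, mix and chip need their own check.

Dilute each sample equally in fresh Graver-Wade medium, aiming for about 100 CFU/µL. Load 2.5 µL, followed by 8 µL of mix containing 5 µL of 2x master mix, primers, probes, BSA, Tween-20 and extra polymerase. Seal with oil at once and cycle, starting with 10 minutes at 95°C. Run supernatant (1,000 × g, 15 minutes) from each medium as a free-DNA reference.

Confirm that freshly seeded samples give the expected counts, then rank all three media with the cells loaded first.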